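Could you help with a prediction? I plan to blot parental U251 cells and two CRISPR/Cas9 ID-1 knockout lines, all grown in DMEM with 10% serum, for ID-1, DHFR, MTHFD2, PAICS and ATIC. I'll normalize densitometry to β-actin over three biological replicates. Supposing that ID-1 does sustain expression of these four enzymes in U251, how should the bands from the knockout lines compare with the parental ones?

I start from what ID-1 does. It binds basic helix-loop-helix transcription factors and keeps them off DNA, so its support for these enzymes would probably be indirect. Still, if that support sustains their expression, removing it should reduce their synthesis. Established knockout lines will have divided many times, so even long-lived enzyme made before editing will have been diluted away.

My first question is whether something could replace ID-1. Serum supplies growth factors and BMP activity, which can drive nucleotide synthesis and induce relatives such as ID-3, and growing out knockout lines favours cells that cope well. To erase the difference, though, compensation would have to be nearly complete in both lines. Given the premise that ID-1 sustains these enzymes in U251, and nothing pointing to such a rescue, I think it is more likely to soften the decrease. Serum should also keep parental ID-1 well expressed, which helps the comparison.

I also wonder about β-actin, since losing ID-1 can alter cell shape and growth. To hide a real decrease, actin would have to fall as a share of total protein by about as much as the enzymes do. That seems unlikely for such an abundant structural protein, and a total protein stain on the same membrane would reveal it.

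So I expect a clear ID-1 band in the parental cells and none in either knockout, with weaker DHFR, MTHFD2, PAICS and ATIC bands in both knockout lines and similar β-actin throughout. Setting the parental ratio to one, all four enzymes should come out below one. They should remain detectable, because other regulators also drive these genes and dividing cells still need nucleotides. The size of the drop may differ between enzymes and between the two lines, but the direction should agree.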